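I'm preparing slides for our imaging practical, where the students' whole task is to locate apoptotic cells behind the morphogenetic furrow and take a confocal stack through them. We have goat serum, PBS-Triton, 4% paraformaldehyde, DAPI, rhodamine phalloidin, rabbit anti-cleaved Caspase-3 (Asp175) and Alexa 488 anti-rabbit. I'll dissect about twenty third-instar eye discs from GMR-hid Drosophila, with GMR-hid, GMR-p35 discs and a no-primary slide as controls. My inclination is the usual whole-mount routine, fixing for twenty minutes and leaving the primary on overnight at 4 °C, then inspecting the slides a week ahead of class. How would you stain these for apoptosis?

GMR drives hid behind the morphogenetic furrow, so these discs should contain plenty of dying cells just where the students will look. If I saw bright green cells there, what else could they be? Autofluorescence or sticky secondary would show on the no-primary slide, and general primary background would have little reason to respect the furrow. The anterior tissue gives a comparison within each disc, and condensed, fragmented nuclei in DAPI provide separate evidence of death.

The p35 discs need more thought. In flies, this antibody recognises Dronc-dependent epitopes beyond the cleaved effector caspases. Since p35 blocks effector activity but leaves Dronc working, rescued cells can still stain strongly. A positive p35 disc would therefore not mean the staining had failed. That would matter more in an experiment measuring effector activity, but the cells in GMR-hid alone really are dying, and the students only need to find and image them. Adding TUNEL or another genotype would not improve that exercise.

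If I saw nothing, I would think of overfixation, poor penetration or a dead antibody. Twenty minutes in 4% paraformaldehyde is mild, and an eye disc is thin enough for Triton and an overnight incubation to give good access. A bad aliquot is possible, but the planned inspection leaves a week to restain, and twenty discs allow for some being torn or folded.

I would use your usual routine. Dissect in cold PBS, fix for twenty minutes at room temperature, wash in PBS-Triton and block in about 5% goat serum. Leave the primary on overnight at 4 °C at the supplier's recommended dilution, wash well, then give Alexa 488 anti-rabbit and rhodamine phalloidin about two hours in the dark. Add DAPI, wash, and mount without crushing the discs, so that phalloidin marks the furrow and there is depth for a stack. Keep the slides cold and dark, give the students the GMR-hid discs, and label the p35 slide as death blocked with staining expected to persist, leaving the no-primary slide as the negative.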